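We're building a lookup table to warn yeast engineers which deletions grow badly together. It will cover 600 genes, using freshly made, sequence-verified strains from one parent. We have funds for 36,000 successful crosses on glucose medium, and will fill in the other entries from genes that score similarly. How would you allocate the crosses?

Most people would ask about hidden mutations in old collection strains, but your fresh, verified stocks answer that.

I'd concentrate on the fact that a small minority of entries must identify the lookalikes from which all the others are borrowed. Likeness can be assessed only against common references. If references are dealt out independently, few are held in common, and the wrong lookalikes probably get picked.

Your references are crossing partners. Scattering over 20% of the table gives two genes about 24 in common, so a harmful combination might inherit a reassuring score from unrelated genes.

Once half or more of the entries will be missing, a randomly chosen panel crossed with every gene can predict better. Find the largest panel size m for which m(600 − m) + m(m − 1)/2 fits your budget after setting aside about 750 validation pairs. That gives 62 genes and 35,247 crosses. Other groups have had mixed outcomes, so before ordering plates, simulate both allocations repeatedly on a comparable dense map at 20% coverage, and adopt the better one. If you use the panel, draw the validation pairs randomly from the other 538 genes, and never let their scores feed the predictions.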